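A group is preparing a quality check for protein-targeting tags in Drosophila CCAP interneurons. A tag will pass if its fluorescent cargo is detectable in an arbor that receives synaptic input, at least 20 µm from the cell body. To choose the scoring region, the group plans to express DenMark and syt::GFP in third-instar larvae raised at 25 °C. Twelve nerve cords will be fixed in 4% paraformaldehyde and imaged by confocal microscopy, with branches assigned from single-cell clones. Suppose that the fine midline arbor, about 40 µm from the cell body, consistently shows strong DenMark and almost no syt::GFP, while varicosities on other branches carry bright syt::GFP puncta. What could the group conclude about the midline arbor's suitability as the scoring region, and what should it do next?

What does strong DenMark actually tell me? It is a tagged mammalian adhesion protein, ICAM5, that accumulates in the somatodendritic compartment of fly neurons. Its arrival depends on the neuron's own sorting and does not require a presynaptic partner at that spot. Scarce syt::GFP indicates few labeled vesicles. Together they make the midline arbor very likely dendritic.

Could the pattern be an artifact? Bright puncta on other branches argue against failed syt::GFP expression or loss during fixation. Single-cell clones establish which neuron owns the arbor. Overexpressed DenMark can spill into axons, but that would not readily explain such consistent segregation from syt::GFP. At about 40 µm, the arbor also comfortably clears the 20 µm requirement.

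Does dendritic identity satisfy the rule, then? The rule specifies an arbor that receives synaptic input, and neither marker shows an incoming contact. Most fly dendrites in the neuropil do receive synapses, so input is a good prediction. Does anything here make this arbor a likely exception? It is finely branched, lies in the functioning nerve cord of a third-instar larva and carries strong DenMark consistently across twelve preparations. Its shape, position and labeling all favor input, and no observation points the other way. That is adequate support for choosing where to look for fluorescent cargo.

Would it matter if the arbor also released transmitter? I cannot exclude that from one faint vesicle reporter, because bright puncta elsewhere do not prove that it reveals every kind of release site. But the rule asks only that the arbor receive input. A mixed arbor would pass just as a purely receptive one would, so searching for outputs could not alter the decision.

What would a passing score mean, then? It would show that cargo is detectable in a dendritic arbor at about twice the required distance, without implying that the tag avoids presynaptic sites.

The group can conclude with good confidence that the region is suitable, noting that input is inferred rather than directly observed. Its next step is to express the tagged cargoes and score their fluorescence in the midline arbor.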